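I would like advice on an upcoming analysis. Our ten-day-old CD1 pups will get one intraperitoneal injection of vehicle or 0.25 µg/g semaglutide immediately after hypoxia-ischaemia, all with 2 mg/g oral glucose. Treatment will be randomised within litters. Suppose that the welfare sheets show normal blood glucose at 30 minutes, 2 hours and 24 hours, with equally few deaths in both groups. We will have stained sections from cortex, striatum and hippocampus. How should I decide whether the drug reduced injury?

Most people would score the sections blind and compare drug with vehicle, and that is the right approach here.

That comparison can give a misleading verdict on semaglutide when pups like yours receive 0.5 µg/g, the amount used for exendin-4. They develop lasting hypoglycaemia and their injury scores do not improve. Your animals get half that amount with oral glucose, which is the protective regimen, and in the case you describe their readings are normal and mortality is balanced. Your controls also receive the supplement. You therefore need no additional arm, sampling or dose adjustment.

1. Choose the primary outcome before looking at the slides. A total injury score across your three regions is reasonable, with the individual regions treated as secondary outcomes.

2. Write down how animals that die will be handled. If they are to receive the top score, plan to present a survivors-only summary alongside the full one.

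3. Have someone else code the slides. Score matching anatomical levels in every brain against the same criteria.

4. Reduce the section scores to one value per pup. Sections from the same brain are not independent, and counting them separately would overstate your precision.

5. Break the code and compare the groups with a method suited to ordered scores. A rank test stratified by litter fits your randomisation.

6. Plot every animal, and give the estimated difference with its confidence interval. State how many pups entered each group and how many survived.

7. Read the estimate in the ordinary way. An interval lying wholly on the side of less injury supports protection. A wide interval spanning zero means that the experiment is inconclusive, while a narrow one around zero argues against a large effect under your conditions.

Go ahead with the design as it stands, and report that comparison as your estimate of semaglutide's effect.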